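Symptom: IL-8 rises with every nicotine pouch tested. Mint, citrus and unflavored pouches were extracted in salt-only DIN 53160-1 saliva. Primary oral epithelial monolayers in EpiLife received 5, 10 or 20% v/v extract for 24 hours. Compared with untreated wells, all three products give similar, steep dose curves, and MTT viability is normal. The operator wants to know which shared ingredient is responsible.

Possible cause: The saliva increased along with the dose. Even without proteins, 5–20% saliva can raise IL-8 in these monolayers by up to roughly 15-fold while sparing viability. Untreated wells cannot separate this from a pouch effect.

Remedy: Run blank saliva at 1, 2.5, 5, 10 and 20%. Assay supernatants neat, 1:5 and 1:25 to keep readings in range, and divide each blank's concentration by the medium control. Select the highest percentage within a tolerance set beforehand from control variability.

If none passes, extract in medium or change models. Full-thickness oral tissue with complete saliva tends to show no consistent IL-8 rise, but needs its own blanks because IL-6 can fall and 8-isoprostane can rise. Simply giving monolayers complete saliva can still raise IL-8.

Repeat the pouch series with total saliva held constant. Report extract divided by matched blank, absolute concentrations and the vehicle effect.

Verification: Confirm that a known inflammatory stimulus still responds clearly in that vehicle. Donor evidence is thin, so check other donors too.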